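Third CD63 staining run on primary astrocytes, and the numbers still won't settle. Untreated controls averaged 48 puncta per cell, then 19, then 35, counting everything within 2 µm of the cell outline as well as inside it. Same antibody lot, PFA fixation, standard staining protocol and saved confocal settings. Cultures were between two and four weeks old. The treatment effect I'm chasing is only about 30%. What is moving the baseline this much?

Culture age is my first suspect. Most CD63 is in late endosomes and lysosomes, which change with astrocyte maturity, density and feeding. Next is permeabilization, since Triton variably extracts CD63 and strips surface vesicles, followed by laser drift against a fixed threshold.

Reanalyze existing images, separating internal and external puncta and normalizing to cell area. Counts tracking age suggest biology, mainly external variation suggests handling, and overall intensity shifts suggest staining or optics.

Next time, use a three-day age window, equal seeding density and fixation 24 hours after feeding. Compare your protocol on sister coverslips with 0.05% saponin kept in all antibody steps, and check the microscope with fluorescent beads.

A 30% effect can still emerge by pairing treatment and control within each culture. Start with about six independent preparations.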